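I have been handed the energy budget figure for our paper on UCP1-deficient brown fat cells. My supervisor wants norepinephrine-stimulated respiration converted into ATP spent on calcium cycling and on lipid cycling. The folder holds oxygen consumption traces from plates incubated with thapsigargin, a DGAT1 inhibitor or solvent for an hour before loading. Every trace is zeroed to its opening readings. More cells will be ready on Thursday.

My ATP figures can only be as good as the oxygen I assign to each pathway, so what does zero mean here? Those opening readings came from cells already in drug. If thapsigargin raised their resting rate and left the peak alone, zeroing would shrink the response, and I would book the missing piece as calcium cycling. Subtracting an inhibitor-only group would do the same.

I can inspect the raw peaks today, but these wells have no untreated baseline. On Thursday I will record one (B), inject inhibitor or solvent, read every six minutes for about an hour (D), and then stimulate through the peak (P). Oligomycin will tell me whether the response is ATP-linked, and antimycin A goes last.

From group means, each sensitive share is 1 − (P − B)inhibitor / (P − B)solvent. If only P − D falls, I have no grounds for a calcium slice.

Limited evidence suggests a SERCA share near zero in these cells. I will check viability, FCCP headroom and SERCA2 knockdown before converting anything to ATP.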